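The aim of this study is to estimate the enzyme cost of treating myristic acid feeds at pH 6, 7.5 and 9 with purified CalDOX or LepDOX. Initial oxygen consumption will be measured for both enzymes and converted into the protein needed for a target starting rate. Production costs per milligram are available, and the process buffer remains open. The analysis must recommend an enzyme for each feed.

The conventional first choice would be to collect all rates in Davies universal buffer. We will not use it, because it confines these enzymes' detectable activity to pH 7, at around one tenth of the Tris value. All three feeds would look unworkable, although they lie within the pH 6–9 plateau found in suitable single buffers. Rates in 0.1 M phosphate would also inflate costs, being much lower than those in acetate or Tris at corresponding pH.

Inputs will come from separate 0.1 M sodium acetate (pH 4–6), Tris–HCl (pH 7–9) and glycine–NaOH (pH 9–10) assays. All will contain 2 mM myristic acid and 1% (v/v) Triton X-100 at 25 °C, with reaction pH verified. Enzyme lots will be checked in Tris–HCl at pH 7.

For each combination of enzyme, buffer and pH, cost will equal the target rate divided by specific activity, multiplied by the price per milligram. Tris and glycine results at pH 9 will remain separate. We will recommend the cheapest enzyme and buffer pairing for each feed.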